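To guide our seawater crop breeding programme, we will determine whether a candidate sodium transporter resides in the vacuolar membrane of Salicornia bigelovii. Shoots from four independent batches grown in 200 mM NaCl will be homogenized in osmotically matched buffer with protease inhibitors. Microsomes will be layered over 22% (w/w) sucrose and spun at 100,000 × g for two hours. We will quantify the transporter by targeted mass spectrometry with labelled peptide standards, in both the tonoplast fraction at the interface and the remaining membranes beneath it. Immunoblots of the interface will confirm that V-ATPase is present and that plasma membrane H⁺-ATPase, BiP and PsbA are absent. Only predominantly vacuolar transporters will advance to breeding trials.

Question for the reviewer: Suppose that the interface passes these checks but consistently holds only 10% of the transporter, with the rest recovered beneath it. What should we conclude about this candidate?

The proposed immunoblots establish that the interface contains reasonably clean tonoplast, but they do not establish how much of the total tonoplast reaches it. The breeding criterion depends on that second quantity. Finding 10% of the transporter there would mean very different things if the interface held 90% of the vacuolar membrane or only 10% of it.

Measurement error is an unlikely explanation, since labelled peptide standards correct for much of the difference in detection between fractions. Degradation is also unconvincing, because inhibitors are present and the remaining transporter is recovered below. Agreement across four batches argues against a handling accident, although a systematic loss of tonoplast would be just as reproducible.

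Such a loss is quite plausible. A 22% sucrose cushion has a density of about 1.09 grams per millilitre, near the light end of the range expected for tonoplast vesicles. Their buoyancy depends on their protein, lipid and enclosed solutes, all of which could differ in a halophyte grown in salt. The cushion may therefore achieve its purity by retaining only the lightest vesicles while most tonoplast sinks with the other membranes. Osmotically matched buffer does not prevent this, and every listed check would still pass.

The material beneath is consequently a mixture of unknown composition. An exclusively vacuolar transporter could give the stated result, as could one that resides mostly in the plasma membrane or endoplasmic reticulum. I am confident that the present design cannot distinguish these cases. Tonplast recovery would help separate them. If most tonoplast floats while the transporter sinks, the candidate is probably mainly elsewhere. If both split about ten to ninety, a predominantly vacuolar location remains plausible, and the separation is at fault.

I would conclude that some transporter probably resides in the tonoplast, but that its main location is unresolved and it should not be rejected. Before making the breeding decision, the applicants should quantify integral tonoplast markers, such as the vacuolar pyrophosphatase and a membrane subunit of V-ATPase, in both fractions, and judge the transporter against their total recovery.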